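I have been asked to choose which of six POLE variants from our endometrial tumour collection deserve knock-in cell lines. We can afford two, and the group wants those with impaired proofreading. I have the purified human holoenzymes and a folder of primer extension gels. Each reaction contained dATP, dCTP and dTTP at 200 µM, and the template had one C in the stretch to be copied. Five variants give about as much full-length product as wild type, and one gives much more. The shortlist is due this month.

I cannot drop those five yet. Under these conditions, wild-type Pol ε passes C about as readily as exonuclease-dead enzyme, mostly by inserting A. A variant with no proofreading could therefore look normal. C can expose a strong mutator like P286R, so the sixth remains interesting, but my shortlist needs different templates.

First, I will build templates with a single A, G or T and omit dTTP, dCTP or dATP, respectively. I will keep C for comparison, since changing its neighbours would help little. Every run gets wild-type and exonuclease-dead controls.

The remaining dNTPs stay at 200 µM each, because physiological levels can erase the gap between the controls. I will match enzymes by activity with all four dNTPs and use a several-hundredfold excess of primer-template, so that stalled products are rarely rebound.

I will sample every minute for four minutes at 37 °C. Percent bypass is 100 × full-length / (full-length + stalled), ignoring unextended primer. If products accumulate, plenty of primer remains and the percentage holds steady, I can average the points. If it climbs, I will cut enzyme or time.

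Should high wild-type bypass need explaining, I will test excision of a mismatched primer without dNTPs and try independent nucleotide and template batches. Then I will extend a biotinylated primer, capture it on streptavidin, digest leftover single strands with exonuclease VII, heat off the template and sequence beside a four-dNTP control. G opposite C suggests stray dGTP or template carryover. A supports misincorporation, although deaminated template would also give it.

The evidence covers few sequence contexts and other labs' results are mixed, so I will check that my controls separate before ranking anything. Variants that consistently exceed wild type on those templates become candidates. My recommendation must add that bypass does not measure cellular mutation rates, since even the hypermutator V411L bypasses no more than exonuclease-dead enzyme.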